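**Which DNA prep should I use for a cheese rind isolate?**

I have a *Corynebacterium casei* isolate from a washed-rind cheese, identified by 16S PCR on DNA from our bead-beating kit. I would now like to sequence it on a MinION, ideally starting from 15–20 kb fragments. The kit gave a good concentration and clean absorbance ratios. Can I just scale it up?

**Best answer:** Neither measurement tells you length. In its relative *C. glutamicum*, mechanical lysis can leave just 2–8 kb, while detergents alone tend to release nothing. Adding Zymolyase to mixed detergents can give about 20 kb. There is no yeast glucan for it to digest, but the preparation also contains protease, which may explain the effect.

Pellet 25 ml of saturated culture and suspend it in 2 ml of 250 mM NaCl, 2 mM EDTA, 5 mM DTT, 1 mg/ml RNase A, 2% (w/v) SDS and 2% (v/v) each of Triton X-100 and Tween-80, with 30 units of Zymolyase 100T. Give it 30 minutes at 50°C and 3 hours at 37°C. Follow with gentle phenol:chloroform:isoamyl alcohol extraction and isopropanol precipitation, using wide-bore tips.

Support is slim even for *C. glutamicum*, so try your isolate with and without the enzyme before spending a flow cell. Look for a viscous lysate, a better fluorometric yield and DNA near 20 kb on a low-percentage gel.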